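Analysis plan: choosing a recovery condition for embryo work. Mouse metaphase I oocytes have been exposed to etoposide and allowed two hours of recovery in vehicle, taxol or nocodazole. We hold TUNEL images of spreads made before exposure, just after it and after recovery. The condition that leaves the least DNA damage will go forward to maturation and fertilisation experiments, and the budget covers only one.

The customary rule would select the dimmest TUNEL group, but that could send badly damaged oocytes forward. When broken bivalents spend the recovery period without microtubules, they lose their organisation and can label more weakly than repairing controls, probably through poor enzyme access. Normal drug-only spreads and bright initial staining do not exclude this, since neither involves recovery from damage without a spindle.

Selection will therefore follow these steps.

1. We will score cruciform bivalents in the recovered groups before examining intensity. Groups that differ in structure will not be ranked by TUNEL.
2. We will repeat all three sampling points in each condition for alkaline comet assays, which lyse the cells and need no labelling enzyme.
3. We will compute (recovered − undamaged)/(freshly damaged − undamaged) per assay and replicate, and base the choice on the comet value.

Taxol stabilises microtubules and reduces structural disruption, so it provides a useful contrast. Until the comets are available, a low nocodazole value will be reported as probable under-detection and will not qualify that condition for fertilisation work.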